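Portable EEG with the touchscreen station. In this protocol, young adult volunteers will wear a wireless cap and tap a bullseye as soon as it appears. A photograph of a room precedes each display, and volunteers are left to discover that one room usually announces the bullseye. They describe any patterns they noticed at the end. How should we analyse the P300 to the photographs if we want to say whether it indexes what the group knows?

1. Use late trials from volunteers who state the rule, so knowledge is established independently.
2. Within volunteers, compare strong and weak predictors at matched tapping latencies, then fast and slow strong-predictor trials. Plain subtraction mixes knowledge with performance, and labs' results differ, so check both.
3. Apply the same test to equally small unmatched samples from those volunteers. Losing trials can itself hide effects, so trust a disappearance only if these samples retain the enhancement.
4. If they do, matching clearly shrinks it, and fast trials show larger P300s, report it as performance-linked. If it survives matching, report cue information beyond speed.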